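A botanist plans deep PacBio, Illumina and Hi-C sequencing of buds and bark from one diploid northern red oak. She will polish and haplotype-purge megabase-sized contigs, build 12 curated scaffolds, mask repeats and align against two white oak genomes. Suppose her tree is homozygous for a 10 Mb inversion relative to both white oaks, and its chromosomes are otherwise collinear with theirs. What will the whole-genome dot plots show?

A whole-genome dot plot marks each matching stretch of sequence at its position in two assemblies. Sequence in the same order and orientation forms a diagonal, while inverted sequence matches the opposite strand and slopes the other way. Masking repeats removes most scattered matches. The red oak's sequence order comes from two independent sources: long reads establish it within contigs, and Hi-C orders and orients those contigs because contact frequency falls steeply with distance along a chromosome. The white oaks play no part in that process, so their arrangement is not imposed on hers.

Could a wrong join create or conceal a rearrangement this large? It would have to misplace or reverse megabases of sequence and then survive curation. With deep coverage, megabase contigs carry ample contacts for placement, and a wrongly reversed 10 Mb block or a join between chromosomes would leave a conspicuous break in the Hi-C map. Purging removes duplicate haplotypes, and because the tree is homozygous for the inversion, both chromosome copies support the same arrangement. Remaining errors are likely to involve small, repetitive pieces, which would not alter the picture at this scale.

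Each plot will therefore show 12 long, nearly continuous diagonals, pairing each red oak scaffold with one white oak chromosome. Eleven will be collinear throughout. On the twelfth, a segment spanning about 10 Mb on both axes will slope in the opposite direction to its flanks, with its ends marking the approximate breakpoints. That is roughly a sixth of an average oak chromosome, so it will be easy to see. There may be small gaps at masked repeats, and an entire scaffold may run backwards simply because its orientation is arbitrary, but there will be no large translocated blocks.

The same reversed segment will appear at the same red oak coordinates against both white oaks.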